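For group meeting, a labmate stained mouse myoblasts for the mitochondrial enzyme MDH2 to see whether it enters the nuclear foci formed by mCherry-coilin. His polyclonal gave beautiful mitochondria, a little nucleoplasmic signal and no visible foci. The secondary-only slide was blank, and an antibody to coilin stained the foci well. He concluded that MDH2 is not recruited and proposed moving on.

His controls never show that this polyclonal can see MDH2 within a focus. Coilin may be accessible while MDH2 is masked, a possibility of unknown frequency.

I would swap MDH2's mitochondrial leader for GFP, keep the epitopes, and express it with and without mCherry-coilin. After identical staining with a far-red secondary, he should confirm labelling of diffuse fusion and compare each channel's focus-to-nucleoplasm ratio, with background removed. Green coilin foci that also stain would justify "no detectable enrichment" for the native enzyme. Unstained green foci, or no green foci, would leave his question open.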